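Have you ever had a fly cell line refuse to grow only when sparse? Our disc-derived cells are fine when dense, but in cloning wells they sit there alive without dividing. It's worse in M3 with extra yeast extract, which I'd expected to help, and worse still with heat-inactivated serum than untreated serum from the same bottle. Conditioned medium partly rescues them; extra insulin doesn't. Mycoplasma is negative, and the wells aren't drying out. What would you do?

My best bet is extracellular adenosine, which blocks proliferation in some fly lines, including disc-derived Cl.8 cells. Yeast extract supplies it, while serum contributes adenosine deaminase activity that heating may reduce. Fly cells also secrete their own deaminases, the ADGFs, which would explain why dense cultures cope and conditioned medium helps.

I'd set up one sparse plate in triplicate, with your current medium as the control, and count over a week.

1. Omit the yeast extract and use untreated serum. This may be enough on its own.
2. Add purified adenosine deaminase to your worst medium, trying roughly 0.01, 0.1 and 1 U/ml alongside a boiled enzyme control. Rescue by active enzyme alone is the most telling result. Dialyse it first if it comes in ammonium sulphate.
3. Add 10 to 100 µM adenosine to your best medium, which should reproduce the stall.

Standard M3 already contains yeast extract, so check your formulation, as leaving out the supplement won't remove it all.

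If deaminase does nothing, the likelier explanation is dilution of another secreted growth factor. Either way, I'd clone in untreated serum with 50% filtered conditioned medium from dense, healthy cultures, no extra yeast extract, and your usual insulin and fly extract if you use it. For stubborn clones, use irradiated feeder cells, and expand survivors gradually so they stay crowded.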